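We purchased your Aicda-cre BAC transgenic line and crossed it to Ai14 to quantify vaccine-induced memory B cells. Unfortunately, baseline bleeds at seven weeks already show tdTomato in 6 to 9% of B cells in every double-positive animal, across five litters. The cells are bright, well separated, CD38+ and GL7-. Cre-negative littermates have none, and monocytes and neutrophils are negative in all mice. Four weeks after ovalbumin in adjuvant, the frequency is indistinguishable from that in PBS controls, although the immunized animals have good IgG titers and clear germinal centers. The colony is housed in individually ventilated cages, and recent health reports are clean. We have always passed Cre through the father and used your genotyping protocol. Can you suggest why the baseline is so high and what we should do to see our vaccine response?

The most likely explanation is that most of these are naive cells labeled during B cell development. Ai14 is very sensitive, so even brief, weak Cre expression at that stage can mark them permanently. Responses to gut flora and food add to this, even in clean colonies. Negative myeloid cells argue against germline or early embryonic recombination, so your breeding and genotyping are unlikely to be at fault.

Developmental labeling varies between labs and reporters, so check it in your cross. Stain marrow and spleen from two or three unimmunized mice for CD19, CD93, CD23, IgM, IgD, CD73, CD80 and PD-L2. Similar labeling in splenic T2 transitional cells (CD93+ CD23+ IgM-high) and naive follicular cells indicates developmental recombination, which we would favor given the consistency at seven weeks. Marrow alone can underestimate it, because labeling builds through the transitional stages. Labeling concentrated in switched or memory marker-positive cells points to environmental activation. CD38+ GL7- alone cannot tell you, because naive cells share that phenotype, and excluding CD93+ cells still leaves their labeled naive descendants.

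Your titers and germinal centers show that the vaccine worked. Ovalbumin-specific memory will probably be around 0.1% of B cells or less, which is invisible against 6 to 9%, so you need an antigen probe. Stain spleen and draining nodes with ovalbumin tetramers in two colors well separated from tdTomato, such as APC and BV421, plus a decoy to exclude streptavidin and fluorochrome binders. Start at 5 to 10 nM for 30 minutes on ice, and enrich magnetically if events are scarce. Count double-binding, tdTomato+ CD38+ GL7- cells per organ against adjuvant-only controls. Report IgM- IgD- cells as switched memory, and require CD73, CD80 or PD-L2 on unswitched cells, accepting that this misses some true memory. Day 10 to 14 germinal center cells make a good positive control for the probe.

If you need the label itself to identify the response, use Aicda-CreERT2, or S1pr2-CreERT2 for GC-derived cells, with tamoxifen after immunization. This removes the accumulated background, although concurrent environmental responses will still be labeled.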